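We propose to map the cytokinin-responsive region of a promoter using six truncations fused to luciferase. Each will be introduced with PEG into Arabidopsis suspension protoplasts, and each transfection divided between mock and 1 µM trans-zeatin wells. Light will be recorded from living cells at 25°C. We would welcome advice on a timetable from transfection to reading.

Review: Uneven transfection is the obvious objection, but each treated well has a mock from the same transfection, which answers it. My concern is that the design counts on a switch staying off until it is wanted. Suppression is rarely complete, and what escapes can add up. In flies, a repressor meant to shut down a gene activator can leave a reporter glowing in the very neurons it should protect, probably because there is too little repressor.

Your constructs will make luciferase before they meet any hormone, and that stock probably obscures new synthesis. Induction will read low, so a truncation that retains a modest response could be scored as having lost the element.

Please specify a single-day experiment. Resting these protoplasts overnight raises the background and can conceal most of the induction, although endogenous targets remain inducible. Add 200 µM D-luciferin six hours after transfection, record an hour of baseline, and give hormone at seven hours. As the constructs are new, pilot rests of four, six and eight hours against overnight, and choose the one that best separates treated from mock wells relative to replicate noise.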